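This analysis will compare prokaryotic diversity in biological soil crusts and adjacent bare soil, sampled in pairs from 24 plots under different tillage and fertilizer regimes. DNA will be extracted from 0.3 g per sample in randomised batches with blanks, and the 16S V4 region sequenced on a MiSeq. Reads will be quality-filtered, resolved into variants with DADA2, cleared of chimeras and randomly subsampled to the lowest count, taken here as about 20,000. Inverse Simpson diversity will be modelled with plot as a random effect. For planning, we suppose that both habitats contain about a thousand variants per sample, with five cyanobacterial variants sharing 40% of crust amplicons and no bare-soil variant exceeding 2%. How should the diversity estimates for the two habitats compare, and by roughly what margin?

Let's start with what the index counts. We square each variant's share, add the squares and take the reciprocal, so common variants dominate and the thousand-variant total matters little.

For the crust, suppose the five cyanobacteria hold 8% each. Their squares sum to 0.032. If we spread the remaining 60% evenly over 995 variants, we add only about 0.0004, giving an index near 31. That is the ceiling, and realistic unevenness brings us to roughly 20–30.

For bare soil, no share exceeds 0.02, so the sum of squares cannot exceed 0.02 and the index must be at least 50. Perfect evenness would give 1,000. As a rough middle case, ten variants at 1%, a hundred at 0.3% and the rest sharing 60% give a sum near 0.0023, or an index of about 430. A steeper distribution might give 150–200.

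Could subsampling distort this? At 20,000 reads, an 8% variant gets about 1,600 reads and a 0.1% variant about 20. The variants lost through subsampling or denoising contribute almost nothing to the sum, so the gap survives. We might also wonder whether multiple 16S copies exaggerate cyanobacterial dominance. They could affect a statement about cells, but our 40% is already a share of amplicons, so the calculation stands.

We should therefore expect crusts to have clearly lower inverse Simpson diversity, roughly 25–30 against a few hundred in bare soil. That is around tenfold, with five- to fifteenfold plausible depending mostly on bare-soil evenness, and about 1.6-fold as the mathematical minimum. We would report this as lower evenness caused by cyanobacterial dominance, with similar richness in the two habitats.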